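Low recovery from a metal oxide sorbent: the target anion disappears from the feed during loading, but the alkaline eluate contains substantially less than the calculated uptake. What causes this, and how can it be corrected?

The likeliest cause is incomplete desorption, because strongly bound anions such as phosphate and arsenate need a high pH and time to leave the pores. In rough order of likelihood, I would consider these causes:

1. The elution is too weak or too short. The oxide consumes hydroxide, and old NaOH loses strength to CO2. Use fresh 0.1 to 0.5 M NaOH for 10 to 20 bed volumes at about 2 to 5 per hour, with a pause of an hour or more. Go up to 1 M if the sorbent tolerates it, bearing in mind that alumina and silica supports dissolve in strong base.

2. The assay reads low in the eluate. Alkali can upset colour reactions and chromatography, so neutralise or dilute the samples, match the standards to them, and check the dilution factors.

3. The uptake is overestimated. Anion held in the pore liquid or lost in the rinse is easily counted as bound. Assay all effluent and rinses, and run a blank without sorbent to catch precipitation or losses to filters.

4. The anion has precipitated in the bed. This is common with phosphate in hard water, since alkali makes calcium phosphate less soluble. Try a brief dilute acid wash, around pH 2 to 3 if the oxide tolerates it, with water rinses on either side. Assay that wash too.

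5. The anion has changed form. For redox-active species such as chromate or iodate, compare a total element measurement with the specific assay.

To separate these quickly, spike an eluate aliquot with a known amount and check the last fraction's pH and concentration. Poor spike recovery implicates the assay, while a low pH or a continuing tail indicates unfinished elution. An overnight soak in fresh base will reveal slow release.

If a gap remains, digest some stripped sorbent alongside an unused blank. Finding the anion there confirms retention, which can depend on how you loaded it. On hydrous zirconium oxide, concentrated pure iodate leaves a residue that resists alkali, while more dilute feed containing sulfate loads less but usually strips almost completely. Other systems may differ, so if you used a concentrated pure solution, retest fresh sorbent with your real feed. Some retention may be acceptable if working capacity levels off over several cycles. If capacity keeps falling, choose a weaker binding sorbent.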